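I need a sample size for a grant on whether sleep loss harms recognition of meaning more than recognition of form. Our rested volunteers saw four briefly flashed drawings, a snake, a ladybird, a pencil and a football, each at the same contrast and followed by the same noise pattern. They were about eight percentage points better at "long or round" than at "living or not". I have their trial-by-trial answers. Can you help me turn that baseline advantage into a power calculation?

Most people would plug in the eight points directly. However, if the noise hides the snake and pencil best, answering "long" after seeing nothing inflates the form score alone, and you would be powering a study of guessing.

First run present/absent trials, half of them blank. At intermediate mask delays, calculate each volunteer's d′ = z(hits) − z(false alarms) for each drawing. Adjust individual contrasts and retest until detection is similar. Then remeasure both judgements with those settings, and base your calculation on whatever advantage remains.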